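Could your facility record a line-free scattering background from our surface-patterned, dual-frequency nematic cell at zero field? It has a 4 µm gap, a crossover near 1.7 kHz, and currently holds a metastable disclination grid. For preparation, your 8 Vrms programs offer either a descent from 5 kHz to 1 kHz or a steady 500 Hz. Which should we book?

Book according to what will remain once the drive is removed. A state protected by an energy barrier can outlast a forced change of appearance, probably because some of its structure persists. Here, steady 500 Hz would stand the director upright, yet the grid could partly return during acquisition. Your background would be too high, and subtracting it would remove real signal.

We recommend the descent, because low-frequency drive alone erases unreliably. Near crossover, strong director fluctuations of unknown origin break up the lines. We will sweep from 5 kHz to 1 kHz at 8 Vrms, initially over tens of seconds, and go slower if lines survive. We will then hold at 1 kHz until the cell is mostly vertical and clear, switch off, and inspect the relaxed texture with and without polarizers before recording.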